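How much does looking right tell us about working? Human lung slices kept cold for four weeks look about equally viable by live/dead staining whether or not their solution contains iron chelators. On rewarming, those stored with chelators recover far less metabolism, possibly because they have lost iron that they need.

In fruit fly testes, cones of actin sweep along bundled sperm to separate them. The sweep can look normal in a mutant while many bundles remain unwrapped by individual membranes. In each case, appearance records a lesser achievement than function requires.

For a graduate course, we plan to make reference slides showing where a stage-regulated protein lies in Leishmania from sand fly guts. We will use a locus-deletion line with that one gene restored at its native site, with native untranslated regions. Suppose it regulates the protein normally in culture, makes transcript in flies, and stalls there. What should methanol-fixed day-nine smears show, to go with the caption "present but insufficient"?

The caption infers an end product from earlier signs. Culture expression and gut RNA, like intact membranes and moving cones, leave the decisive step unseen, so they may promise a signal that the slides will not deliver. Indeed, such add-backs can have no detectable protein in flies. This is unexplained and its frequency is unknown, but the smears could well be blank.

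Stain a pilot set first, with gut-derived wild type, deletion and intact whole-locus add-back cells, plus cultured single-gene cells, all imaged identically. Compare stages identified by morphology. Keep the caption only if the whole locus rescues and the single-gene line shows comparable protein at the right stage and location. Otherwise write "construct did not rescue", adding, if the expressing stage is never reached, that the missing protein could be a cause or an effect of arrest.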